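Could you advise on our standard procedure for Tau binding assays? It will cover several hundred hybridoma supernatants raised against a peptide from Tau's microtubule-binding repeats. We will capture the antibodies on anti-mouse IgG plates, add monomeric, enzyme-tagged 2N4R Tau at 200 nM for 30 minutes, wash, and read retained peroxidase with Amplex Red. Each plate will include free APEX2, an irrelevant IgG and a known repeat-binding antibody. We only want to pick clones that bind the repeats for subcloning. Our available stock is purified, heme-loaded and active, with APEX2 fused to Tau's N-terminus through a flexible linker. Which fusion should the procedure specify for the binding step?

The repeats of 2N4R Tau span roughly residues 244 to 368, so an N-terminal tag leaves us more than 240 largely disordered residues, plus the linker, between enzyme and epitope. APEX2 is only about 27 kDa and is unlikely to cover a site that far along a flexible chain. Tau's ends can fold back towards the repeats, but those contacts are transient, and an antibody has 30 minutes to find the open state. Moving the enzyme to the C-terminus would actually bring it closer in sequence.

As for amounts, a 100 µL well at 200 nM holds 20 pmol of Tau, against perhaps a picomole or less of captured binding sites, so we will not deplete the probe. With an ordinary association rate of 100,000 per molar per second, binding approaches equilibrium within a few minutes. A 10 nM antibody would be nearly saturated, and even a 200 nM antibody would be half occupied before washing. We will lose some rapidly dissociating clones and compress differences among the tight ones, both acceptable when we only want binders to subclone.

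Could we pick something for the wrong reason? The immunogen was a repeat peptide, so antibodies against APEX2 or Tau's distant N-terminus are improbable. Free APEX2 reports enzyme sticking, the irrelevant IgG reports background retention of the fusion, and the known antibody shows on every plate that the repeats are accessible. Aggregation is unlikely at this concentration over half an hour without an inducer, and the stock is already heme-loaded and active, so enzyme maturation is no obstacle.

We should specify the existing fusion, with APEX2 joined to the N-terminus of 2N4R Tau through the flexible linker, and run the screen as described. We can be confident that it suits picking repeat-binding clones.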